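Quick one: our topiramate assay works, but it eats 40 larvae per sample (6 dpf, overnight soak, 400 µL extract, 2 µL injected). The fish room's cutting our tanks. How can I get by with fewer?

Shrink the extract volume first, since you currently inject only 0.5% of each sample. Ten larvae in 100 µL gives the same drug and matrix concentrations as 40 in 400 µL, so you save three quarters of the fish without changing the LC-MS method. Five in 50 µL is feasible once the handling is reliable.

Homogenize in 0.5 mL tubes with a few small beads or a fitted pestle, keep the internal standard concentration the same, and transfer the supernatant to tapered vial inserts. Remove the rinse water thoroughly, because a leftover 10 µL now dilutes the sample by about 10%. Adding topiramate-d12 before homogenizing corrects for that and for transfer losses.

To go lower, check how far your weakest samples sit above the quantification limit. With tenfold headroom, two or three larvae in 50 µL should already work. Otherwise, try injecting 5 µL. A strongly organic extract may distort the peak, in which case dry it and reconstitute in 25 to 30 µL of starting mobile phase. If sensitivity is still limiting, compare negative mode, usually m/z 338 to 78, with the ammonium adduct in positive mode.

Before switching, split one exposed batch into your usual pool of 40 and several pools of ten and five. Take the smallest pool that agrees within about 15% per larva with acceptable scatter, and recheck recovery and suppression if you concentrate or inject more. I'd expect to settle on five to ten, as single larvae vary more and need extra replicates.

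Blank matrix for standards and QCs can use more fish than the samples do, so scale those down too and start freezing surplus untreated larvae now.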